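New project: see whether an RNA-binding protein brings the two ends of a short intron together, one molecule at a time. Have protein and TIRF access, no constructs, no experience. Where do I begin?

Begin with single-molecule FRET on a surface-tethered RNA carrying a dye near each intron end, adding unlabeled protein. Looping should then raise the FRET.

Choose a short intron your protein is known to bind, and confirm binding by gel shift before paying for labels. Place Cy3 and Cy5 a few nucleotides outside the binding sites, with biotin on an extension. Up to roughly 80 nucleotides, you can order the labeled RNA. For longer ones, transcribe it with short flanking handles and anneal two labeled DNA oligos, one biotinylated. That is cheaper and easier to redesign, while splinted ligation is better for internal dyes. Check the predicted fold, since RNA ends often lie close together unaided.

Have the microscope's owner train you on a labeled DNA duplex first. Then immobilize about 50 pM RNA on a PEG/biotin-PEG slide through neutravidin, aiming for a few hundred spots per field. Image with 532 nm excitation and 100 ms frames in RNase-free binding buffer with 2 mM Trolox and an oxygen scavenger, confirming Cy5 with brief red excitation.

Record RNA alone, then titrate protein from a tenth to ten times its Kd. Include a binding-site mutant, and ideally a protein variant that binds but cannot bridge, to distinguish looping from general compaction. FRET only reports below about 8 nm, so a loop can form with the dyes still too far apart to show it. If binding produces no change, check individual traces for brief spikes and try the acceptor at one or two other positions a few nucleotides away, each with its own RNA-alone baseline, before concluding that the ends stay apart.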